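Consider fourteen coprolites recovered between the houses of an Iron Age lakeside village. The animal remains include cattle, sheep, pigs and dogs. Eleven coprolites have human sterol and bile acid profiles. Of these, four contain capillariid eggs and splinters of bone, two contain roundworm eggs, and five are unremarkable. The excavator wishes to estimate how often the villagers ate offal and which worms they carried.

Both estimates require a host DNA test on all eleven specimens. Even a clean human lipid profile can accompany abundant dog DNA, and counting dog droppings could exaggerate human offal consumption and zoonotic infection. The evidence is too sparse to supply an error rate, so check each assemblage directly. Begin with the four bony specimens, which would suit a scavenger, and continue through the other seven.

1. Remove about 0.25 g from the interior. Bead beat for 15 minutes and digest overnight with proteinase K at 35°C.
2. Remove inhibitors by centrifuging in binding buffer at 4°C for 6–24 hours, until clear, and purify on silica.
3. Prepare a library and shotgun sequence roughly 2–4 million reads.
4. Deduplicate reads of at least 24 bases. Assign them by lowest common ancestor against a broad database that includes dog, human and livestock.
5. Report dog reads (D), human reads (H) and D/(D+H). In the absence of a validated threshold, interpret these beside blanks, surrounding sediment and securely attributed coprolites.
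6. Authenticate each candidate host's reads by their short length and terminal C-to-T damage. Consider eaten dog meat and later contamination, using gut microbiome composition as a further check.

Attribute a specimen when lipids and authenticated DNA agree. If dog DNA dominates, record the disagreement, classify the specimen as possibly canine and omit it from human totals. If DNA fails, record "human-like lipid profile, producer unconfirmed." Eggs in unresolved specimens establish only that the parasite occurred locally.

Retain the microscopy results, because shallow sequencing readily misses helminths. Even in a confirmed human specimen, capillariid eggs may have passed through with food without causing infection.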